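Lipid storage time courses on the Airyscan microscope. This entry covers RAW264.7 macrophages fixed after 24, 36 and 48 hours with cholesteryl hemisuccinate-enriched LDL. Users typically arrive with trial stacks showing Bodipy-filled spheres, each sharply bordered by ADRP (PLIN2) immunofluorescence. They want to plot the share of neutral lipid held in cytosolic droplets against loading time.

The usual practice is to call every ADRP-bordered sphere a droplet, but after this treatment ADRP can also encircle endolysosomal lipid. A sharper ring does not identify the compartment.

1. Include acetylated and native LDL at each time, because they provide true droplets and a baseline. Retain serum to limit native LDL loading, and monitor viability because hemisuccinate is toxic.
2. Stain LAMP-2 together with ADRP and Bodipy, because the bordered spheres themselves must be tested for a lysosomal membrane.
3. Profile each sphere in one optical slice, since projections merge neighbors. Set the threshold so that acetylated LDL droplets are LAMP-2 negative.
4. Score flanking LAMP-2 peaks as an endolysosome regardless of ADRP. Accept only ADRP-positive spheres without that ring as droplets.
5. Divide each class's volume by the cell's total Bodipy volume. Keep double-positive and unresolved spheres separate so that they cannot inflate the droplet curve.
6. Verify one time point by electron microscopy, looking for an endolysosomal bilayer or a droplet monolayer. This behavior rests on limited evidence and is not seen consistently across laboratories.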